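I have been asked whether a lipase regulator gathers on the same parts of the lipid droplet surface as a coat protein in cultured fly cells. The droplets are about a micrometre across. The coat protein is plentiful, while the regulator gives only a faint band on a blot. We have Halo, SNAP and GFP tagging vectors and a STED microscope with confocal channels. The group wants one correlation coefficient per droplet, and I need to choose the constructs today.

My instinct is to use STED for both, but the regulator would probably break into scattered dots. Its profile would mostly record chance detection, dragging the correlation towards zero even if its location were obvious. I will give Halo, which tends to label more densely than SNAP, to the coat protein and image that by STED. The regulator gets GFP, recorded confocally first. I will trace each STED outline and correlate both intensities along it, accepting confocal resolution. This choice rests on observed signal quality, so I will pilot my dimmest condition.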